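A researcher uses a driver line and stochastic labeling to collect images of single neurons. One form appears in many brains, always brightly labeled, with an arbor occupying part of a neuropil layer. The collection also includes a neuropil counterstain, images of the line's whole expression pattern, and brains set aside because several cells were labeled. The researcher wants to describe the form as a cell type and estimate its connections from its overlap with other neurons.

Such images arise in two stages: a neuron grows in an animal carrying the driver, and a reporter then reveals whatever grew.

**Question 1. What do the bright, repeated examples establish?**

They establish the cell's shape in this line. Brightness argues against overlooked branches, but the driver may have altered growth itself. Additional brains and the whole expression pattern share that driver, so neither is an independent check. A shortened arbor would understate connectivity and could make a layer-spanning neuron look columnar.

**Question 2. How should the researcher test whether the extent is normal?**

First, divide each arbor's width by the layer's width and place its edges against the counterstain. Endpoints that wander without regard to boundaries raise suspicion, though consistent endpoints prove nothing about normality.

Second, examine known types in the same line, including those in the brains set aside, and compare them with their counterparts in other lines. If several are short only here, the line is implicated.

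Third, and most importantly, find the target using an independent driver with the same reporter and protocol. For a split driver, preferably change both halves. Recognize the cell by its soma, tract and other arbors, never by the width in question. Electron microscopy from another genotype is an alternative.

**Question 3. What should be modeled and reported?**

Partial coverage stands if the independent source reproduces it, and full coverage replaces it if that source shows a complete arbor. Otherwise, the researcher should model both and describe the measurement as line-specific and possibly low. The report should count lines as well as cells and call a single-line form putative. Elaborate projections to different targets support a new type better than shortness or rarity does.

No standard correction exists. The evidence is qualitative and limited to one affected line, and the cause, prevalence and typical loss remain unknown.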